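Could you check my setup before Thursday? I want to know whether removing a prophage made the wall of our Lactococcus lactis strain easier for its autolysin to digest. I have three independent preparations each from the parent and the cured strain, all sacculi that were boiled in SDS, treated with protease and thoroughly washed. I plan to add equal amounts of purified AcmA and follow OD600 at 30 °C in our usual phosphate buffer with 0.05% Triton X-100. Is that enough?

Yes, run it as planned. Triton can hide a strain difference when intact cells are compared, because it permeabilizes the membranes on which that difference may depend. Such experiments need detergent crossed with temperature, including plain buffer at 37 °C. Your sacculi have already lost their membranes, and you control the digestion rate through the enzyme dose.

Match the starting turbidities and include enzyme-free wells. Calculate the percentage decrease as 100 × (1 − ODt/OD0) after blank subtraction, then compare the early slopes against the variation among your independent preparations.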